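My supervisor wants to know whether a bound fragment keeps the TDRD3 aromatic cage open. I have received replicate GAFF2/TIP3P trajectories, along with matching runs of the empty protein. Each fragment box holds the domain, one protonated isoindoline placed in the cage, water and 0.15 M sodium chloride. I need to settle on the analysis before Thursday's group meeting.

Isoindoline makes me think of stacking, because near 1 M its copies can cluster despite their charge and may need repulsive dummy atoms at their ring centres. These boxes each contain only one copy, though. It has no other probe to stack with, so a dummy would do nothing. Any contact with the cage's rings is part of the binding I want to observe.

I will use the trajectories unchanged, discard equilibration and compare pocket volumes and cross-cage distances between fragment-bound frames and the empty runs, estimating uncertainty across replicas.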